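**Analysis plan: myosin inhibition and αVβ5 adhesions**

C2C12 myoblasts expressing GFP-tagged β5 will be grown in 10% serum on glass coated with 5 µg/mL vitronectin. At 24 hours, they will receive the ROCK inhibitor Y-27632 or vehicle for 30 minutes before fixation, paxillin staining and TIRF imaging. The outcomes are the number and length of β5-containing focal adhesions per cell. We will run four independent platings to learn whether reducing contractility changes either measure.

We will keep the vitronectin coating and the 24-hour schedule. Coating becomes a problem when an experiment needs large non-canonical αVβ5 networks within a few days. Those take roughly ten days on vitronectin, so they call for fibrillar collagen I and identification by integrin plus stonin1. Our outcomes, however, concern focal adhesions, which are expected on vitronectin after one day. Nothing we are measuring requires a network to form.

The analysis will therefore follow the usual steps.

1. Acquire all images with the same illumination and exposure settings, and conceal the treatment labels.
2. Subtract background and segment paxillin-positive adhesions using one threshold rule for both conditions.
3. Retain objects that also contain β5-GFP. Requiring paxillin excludes any small non-canonical adhesions.
4. Count the retained objects in each cell and measure their long axes.
5. Average the cell values within each plating, and report the paired differences between inhibitor and vehicle with confidence intervals, treating the four platings as the replicates.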